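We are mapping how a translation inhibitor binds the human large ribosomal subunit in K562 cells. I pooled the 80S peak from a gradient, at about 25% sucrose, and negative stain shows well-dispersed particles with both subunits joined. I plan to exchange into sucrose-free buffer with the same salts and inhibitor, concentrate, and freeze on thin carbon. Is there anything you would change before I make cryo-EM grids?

A hasty answer would treat this as a preparation of free large subunits and tell you to retain sucrose, costing contrast for no expected benefit. That precaution applies to isolated subunits, which can aggregate and lose peripheral rRNA order when the sugar is removed. Your particles are assembled 80S ribosomes, which are routinely imaged without it. Go ahead as planned.

Exchange in the cold by gel filtration or repeated ultrafiltration. Three rounds of tenfold dilution and reconcentration will bring 25% sucrose down to about 0.025%. Keep magnesium and potassium unchanged so that the subunits stay joined, and include the inhibitor in every wash so that its site remains occupied.

Apply the sample to glow-discharged thin carbon, blot and plunge. Screen for thin ice and evenly spread particles, and confirm from the first 2D classes that you still have 80S ribosomes. Then collect your data, refine with a mask around the large subunit, and examine the binding site in the usual way.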